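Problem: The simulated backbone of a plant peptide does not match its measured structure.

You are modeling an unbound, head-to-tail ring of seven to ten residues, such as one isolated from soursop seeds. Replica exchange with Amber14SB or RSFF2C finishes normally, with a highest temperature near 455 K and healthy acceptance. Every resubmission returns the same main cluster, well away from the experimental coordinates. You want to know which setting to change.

Check the temperature ceiling before the solvent. The ring may be caught in a basin whose exit needs simultaneous flips of neighboring ψ angles. Resubmitted jobs inherit that barrier, and replicas can swap temperatures freely without crossing it.

To diagnose the fault, do the following.

1. Find which φ, ψ and ω angles differ from experiment and plot their histories. If they never switch, or switch only one way, the populations are unreliable.
2. With force field and solvent untouched, increase the top temperature until switching is frequent. Suspect a trap if the cluster dwindles at 300 K.
3. Try another sampler. In a separate job, put Amber96 ψ parameters into Amber14SB.
4. Hold the model responsible only if the cluster still dominates amid reversible transitions. If you cannot run these checks, describe trapping as probable but unverified.

To obtain a structure, combine protocols, since they tend to find the same native cluster and different false ones.

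1. In generalized Born solvent, simulate both Amber96 and Amber14SB by replica exchange (eight 1 μs replicas) and by simulated tempering (10 μs over 300–500 K).
2. Remove the opening 10% of each run and extract frames at 300 K.
3. Score each RMSD histogram P against the average Q, within and across protocols, using JSD = ½KL(P‖M) + ½KL(Q‖M). Here KL is relative entropy and M = (P+Q)/2. Read scores under 0.05 as agreement. View maps of F = −kT ln(density) against RMSD and radius of gyration too.
4. Merge equally many frames per protocol and superimpose their backbones.
5. Apply HDBSCAN to the coordinate principal components explaining 80% of the variance. Use the centroid of the largest cluster.

Do not quote the merged cluster sizes as equilibrium populations. Detailed evidence for this trap is thin, so rely on your own torsion plots. The procedure is untested for bound or N-methylated peptides.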